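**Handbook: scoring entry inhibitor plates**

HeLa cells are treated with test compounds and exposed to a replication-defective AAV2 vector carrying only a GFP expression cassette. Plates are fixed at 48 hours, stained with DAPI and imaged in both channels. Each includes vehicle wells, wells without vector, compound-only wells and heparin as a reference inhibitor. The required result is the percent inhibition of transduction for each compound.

The signal in these images arises when a vector enters a cell and its cassette is expressed, filling the cell with GFP. With viruses that fuse and kill cells, dying syncytia can lose that signal while remaining attached, and they must be found separately as clusters of nuclei. This AAV vector does not replicate, fuse cells or lyse them, so that source of error is absent. Score the plates by the ordinary percentage of GFP-positive cells.

1. **Use the same imaging settings across the plate.** Exposure differences would move dim cells across the threshold. Exclude fields that are out of focus.
2. **Segment and count the DAPI nuclei.** They provide the denominator, so inspect a few outlines to confirm that touching nuclei are split correctly.
3. **Measure GFP in each nucleus and a narrow surrounding ring.** The cells remain separate, so each measurement belongs to one cell.
4. **Set the positive threshold from wells without vector.** These show background fluorescence. Apply one threshold to the whole plate so that wells remain comparable.
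5. **Calculate the percentage of positive cells per well.** Divide positive cells by total nuclei and multiply by 100, pooling fields so that sparse ones do not carry undue weight.
6. **Convert to percent inhibition.** Use 100 × (vehicle − treated) / (vehicle − no vector). Take control means from the same plate, because transduction varies between runs.
7. **Report cell number beside each result.** A compound that lowers both GFP and nuclear count may simply be toxic. Compound-only wells help confirm this and also reveal fluorescent compounds.
8. **Check the reference wells.** Heparin blocks AAV2 attachment and should clearly reduce the positive fraction while preserving cells. If it does, and the background is low, report the inhibition values as calculated.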